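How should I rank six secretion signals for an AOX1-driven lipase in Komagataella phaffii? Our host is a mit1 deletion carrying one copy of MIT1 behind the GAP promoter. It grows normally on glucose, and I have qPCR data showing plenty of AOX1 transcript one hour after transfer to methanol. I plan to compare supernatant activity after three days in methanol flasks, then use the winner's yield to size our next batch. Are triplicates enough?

Triplicates are a reasonable start, but check the host first. Native MIT1 expression climbs sharply on methanol, whereas GAP-driven supply can drop. With one copy, expect weaker AOX1 expression and slower growth, which could hide differences in secretion and distort your yield estimate. Your one-hour sample may reflect only a head start.

1. Build hosts with one, two and possibly three verified GAP-MIT1 copies, plus a control complemented under the native promoter.
2. Measure MIT1, AOX1, DAS and FLD1 transcripts before transfer and hourly for four hours. Normalize to ACT1, calibrate everything to the glucose-grown control, and compare each host with the induced control.
3. Follow growth and supernatant formaldehyde for several days. Mix samples 1:1 with Nash reagent, incubate for 30 minutes at 30°C, and read at 410 nm against 0.04–0.2 mM standards.
4. Screen your signals in the lowest-copy host that matches control growth and clearance.

Two copies can recover growth while leaving the response to methanol concentration abnormal. If you intend to tune production through methanol dose, use the native-promoter host.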